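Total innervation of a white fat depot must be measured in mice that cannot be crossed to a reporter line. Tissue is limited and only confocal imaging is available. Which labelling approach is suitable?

Use whole-mount immunofluorescence for the pan-neuronal marker PGP9.5. Beta-III tubulin is a good alternative if staining is weak, whereas tyrosine hydroxylase (TH) alone misses many sensory fibres.

Fix overnight in 4% PFA at 4°C, then delipidate with methanol and dichloromethane following Adipo-Clear. Try rabbit anti-PGP9.5 at 1:500 on an offcut first. Allow three to four days each for the primary and a far-red secondary, which minimises autofluorescence. Adding sheep anti-TH gives you the mostly sympathetic fraction from the same tissue.

Clear in ethyl cinnamate and collect systematically sampled 20x stacks at 1 to 2 micron steps. If working distance is limiting, gently flatten the pad before dehydration or cut slabs. Report length per depot as well as density, since larger adipocytes spread the fibres out.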